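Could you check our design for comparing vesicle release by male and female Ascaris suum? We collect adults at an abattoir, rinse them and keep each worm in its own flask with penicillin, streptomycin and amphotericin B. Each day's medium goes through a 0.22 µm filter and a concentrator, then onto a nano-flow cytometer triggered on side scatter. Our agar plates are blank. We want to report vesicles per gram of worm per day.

Side scatter cannot reliably distinguish a vesicle from a mycoplasma of similar size. These bacteria can arrive with gut worms, survive your three drugs, cross the filter and leave agar blank. Uneven carriage between worms could therefore look like a sex difference.

Add ciprofloxacin from the first wash. Prepare 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Give four 15-minute and three one-hour washes at 37 °C, each in fresh solution. Culture for up to three days in serum-free RPMI with all four drugs at half strength, renewed daily.

Before filtering, test every flask's daily harvest by mycoplasma PCR and on agar, and compare only samples that pass both. Run processed worm-free medium to establish the instrument background, and express release as particles per gram per day.

These doses rest on one laboratory's experience, and their effect on vesicle release is unknown. Treat both sexes identically, and check motility, counts and PCR status in a few flasks without ciprofloxacin.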